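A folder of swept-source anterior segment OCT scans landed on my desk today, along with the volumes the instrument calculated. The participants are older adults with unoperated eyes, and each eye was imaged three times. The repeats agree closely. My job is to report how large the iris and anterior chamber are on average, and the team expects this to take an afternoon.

Close agreement tells me little about accuracy, because the software can miss the same tissue three times. It commonly drops the dim iris root and the pupil edge, leaving the iris up to about a tenth too small. The chamber, only about 1% too large, is probably usable.

I need to budget for retracing. On each slice I will extend the root to the ciliary body junction first, since peripheral omissions cost the most. Then I will restore the pupil edge and posterior pigment epithelium, put the recess at its true apex, and correct the lens front.

After a second reader's review, I will calculate V ≈ (π/N) Σ(A × r) across all halves of the N evenly spaced full-width slices, with A the traced area and r its centroid's distance from the scan axis. A smaller iris, or a chamber shift beyond a few percent, means checking again.

Adding 3-3.5 µL would give a provisional iris estimate, but that allowance may not suit our software. Paired automatic and corrected values from a subset will tell me.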